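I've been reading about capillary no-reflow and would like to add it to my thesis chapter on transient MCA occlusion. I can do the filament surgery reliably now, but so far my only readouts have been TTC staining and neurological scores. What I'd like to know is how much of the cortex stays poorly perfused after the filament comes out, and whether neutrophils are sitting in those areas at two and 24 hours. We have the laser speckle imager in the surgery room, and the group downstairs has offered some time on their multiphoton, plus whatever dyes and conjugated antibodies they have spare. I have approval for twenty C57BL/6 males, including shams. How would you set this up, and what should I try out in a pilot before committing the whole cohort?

I'd use speckle to map the deficit, multiphoton to see blocked capillaries, and histology to identify neutrophils. Avoid injecting anti-Ly6G or anti-Gr-1, even as labels, because they can release stalls or deplete neutrophils and so reduce the no-reflow you're measuring.

Allocate four mice to the pilot, eleven to stroke and five to sham, imaging each at both times.

- Record speckle at baseline, during a 45 to 60 minute occlusion, at reperfusion, and at two and 24 hours. Require a 70% drop, then report the area remaining below a preset threshold, such as 70% of baseline.
- For multiphoton, inject 70 kDa dextran (50 µl, 2.5%) and rhodamine 6G (100 µl, 1 mg/ml), which labels leukocytes and platelets. Count stalls blind in poorly and well perfused regions.
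- At 24 hours, give fluorescent lectin intravenously five minutes before killing, then immersion-fix and stain for Ly6G and CD31. Confirming neutrophils specifically at two hours needs a separate terminal group.

In the pilot, check survival, infarct consistency and whether the window, implanted two to three weeks earlier, covers the affected cortex. Keep the common carotid open after withdrawal if possible, since ligation can mimic no-reflow. Confirm that your approval covers windows and repeat anaesthesia. If windows prove impractical, use speckle through intact skull with histology at each time.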